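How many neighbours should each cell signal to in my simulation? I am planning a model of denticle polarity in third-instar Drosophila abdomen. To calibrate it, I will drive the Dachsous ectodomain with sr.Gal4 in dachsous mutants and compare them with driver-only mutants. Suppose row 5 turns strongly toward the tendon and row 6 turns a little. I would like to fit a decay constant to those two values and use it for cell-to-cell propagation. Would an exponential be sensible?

Your row 6 value would be a weak shift, two cells from the source, in mutant skin. Shifts like that also appear in larvae lacking Fat, where the ectodomain has no partner to bind and adjacent rows respond slightly at most. They are likely nonspecific, so your decay constant could describe propagation that isn't there. Establish whether the second point belongs in the fit before choosing a curve.

1. Add fat mutants with the driver alone and with driver plus your construct. Match backgrounds, using siblings where possible. Each mutant needs its own baseline because their starting polarity patterns differ.

2. Measure distance from cell outlines, as mutant rows are irregular. Rows 1, 2, 4 and 5 touch tendons, while rows 0 and 6 are two cells away. Leave row 3 out of the fit because it sits between sources.

3. Score coded images. For each row in each larva, take P = (anterior-pointing − posterior-pointing)/(all denticles, sideways included). Five larvae per genotype will get you started, though a weak relay could escape notice.

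4. Verify that adjacent rows do not clearly repolarise in the fat mutants. Then examine row 6 alongside 5, and row 0 alongside 1.

5. As a first estimate, calculate excess = (change in P caused by the construct in dachsous mutants) − (change in P caused by it in fat mutants), with a confidence interval across larvae. This step assumes similar, additive nonspecific effects in two mutants that are not strictly equivalent.

A clear distant excess in the direction of the intervening row's turn would make relay plausible and justify a propagation term. Normal skin needs separate calibration, since polarity changes can spread farther there. For the mutant model, use immediate neighbours only, and leave the decay constant out unless the distant row passes that test.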